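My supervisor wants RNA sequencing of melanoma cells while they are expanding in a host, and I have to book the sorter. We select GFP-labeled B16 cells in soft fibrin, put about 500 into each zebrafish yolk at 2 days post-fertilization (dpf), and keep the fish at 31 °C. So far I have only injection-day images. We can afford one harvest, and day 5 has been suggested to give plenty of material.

Waiting longer only gives me more cells if the graft keeps growing. Fibrin-selected B16 can more than double by day 3 and then drop steeply as the fish go from 5 to 6 dpf. On day 5, I might sequence a few survivors and mislabel their expression as a growth program.

I can't simply borrow day 3, though. Outcomes vary from lab to lab, and yolk grafts sometimes plateau or shrink from the start despite growing at other sites. I need our own curve before I book.

I'll split one preparation between yolk and perivitelline injections and photograph every day at the same settings. My burden measure, B, will be area times mean intensity over all foci, checked against known cell doses. If it peaks, I'll calculate B(peak)/B(0) and B(final)/B(peak), then harvest shortly before the turn. Otherwise, I'll use B(final)/B(0) and choose a site and day with burden still rising.

If there's a drop, I'll try tolerated dexamethasone against vehicle. Rescue would suggest rejection, but steroids alter transcription, so those fish stay out of the sequencing pool.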